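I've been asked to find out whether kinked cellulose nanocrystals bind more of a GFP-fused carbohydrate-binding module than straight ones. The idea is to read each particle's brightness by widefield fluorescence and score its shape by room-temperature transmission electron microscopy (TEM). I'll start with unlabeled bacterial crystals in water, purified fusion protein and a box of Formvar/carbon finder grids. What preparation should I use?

Each data point joins two observations of one object, and somewhere along the way that object's surroundings must evaporate. Departing liquid doesn't leave free particles where they were. It tows them around and collects them in heaps, so the link between observations breaks if drying falls between them.

For me, that would mean assigning a wet crystal's brightness to whatever ended up nearby. A true binding preference could vanish among the mismatches, and two straight rods pushed together might even pass for a kinked one. Could I get the drying over with first? Unfortunately GFP on these crystals fades badly when I do that, and brightness is my measurement.

I'll deposit them in 1% gelatin, where they remain fluorescent, separate and in place through both microscopes, and still show in TEM. First I'll label 0.002 mg/mL crystals with 0.05 mg/mL fusion protein for 30 minutes at room temperature. Next come an equal mass of 2% gelatin, 15 minutes at 45 °C, and cooling. Each grid gets 5 µL for 2 minutes, a blot and prompt fluorescence imaging, then dries without washing or staining. The method is established only for locating crystals, so brightness comparisons will be provisional, and I'll score only single crystals whose neighbors match in both pictures.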